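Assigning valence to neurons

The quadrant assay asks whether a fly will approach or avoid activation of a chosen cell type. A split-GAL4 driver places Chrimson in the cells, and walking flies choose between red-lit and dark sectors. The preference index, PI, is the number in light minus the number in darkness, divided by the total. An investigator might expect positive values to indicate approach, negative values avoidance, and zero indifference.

That interpretation requires flies to ignore the light itself. Empty conventional GAL4 controls show no attraction, but empty split-GAL4 controls carrying the effector reproducibly gather in red light. The bias is strong enough that most lines falling below this control still show some attraction. Comparison with zero or empty GAL4 consequently makes neutral neurons appear attractive and can conceal aversive ones.

The proper reference is empty split-GAL4 crossed to the same effector stock, reared identically and interleaved with the experimental lines. Calculate ΔPI = mean line PI − mean control PI. Its standard error is √(s₁²/n₁ + s₂²/n₂), where each s is a genotype's standard deviation and each n its number of groups.

A line at zero may then prove aversive, although it could simply lack the control stock's bias. Additional drivers and tests with and without retinal help to decide.

The attraction is established for one empty split-GAL4 genotype with Chrimson, in retinal-fed females under 617 nm light and controlled airflow. Other conditions need their own baseline, so include the matched control in every arena and express valence relative to it.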